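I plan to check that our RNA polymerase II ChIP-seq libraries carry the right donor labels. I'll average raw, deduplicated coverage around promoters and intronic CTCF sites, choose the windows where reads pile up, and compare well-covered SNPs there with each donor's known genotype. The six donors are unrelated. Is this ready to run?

You are selecting on a signal with more than one source, which misleads whenever it is all credited to one. In dopamine transporter scans, for instance, a small head can raise the binding score without any extra binding. Likewise, intronic CTCF sites can give two- to threefold more DNA before immunoprecipitation, probably through easier recovery, and so appear to hold polymerase.

That may well happen in your libraries. But your question is whose DNA was sequenced, and a fragment carries its donor's alleles whether it arrived bound to polymerase or as background. The extra reads are useful either way.

Go ahead with raw coverage, apply your usual genotype quality filters, and match each library to its donor.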